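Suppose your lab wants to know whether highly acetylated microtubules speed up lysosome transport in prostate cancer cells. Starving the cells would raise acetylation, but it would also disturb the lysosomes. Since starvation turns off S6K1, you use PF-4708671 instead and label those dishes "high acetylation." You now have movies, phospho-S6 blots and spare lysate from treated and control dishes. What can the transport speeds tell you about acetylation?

Measure acetylated over total tubulin in that spare lysate before interpreting any movie, and probe S6K1 Thr389 as well. Your labels may be backwards. Starvation removes phosphate from Thr389, whereas this inhibitor makes it accumulate, although both suppress phospho-S6. Dephosphorylated S6K1 may be what sustains acetylation, so expect your treated dishes to have less acetylation than controls. Keep the original labels and you could reverse your conclusion about transport. Support for this effect is limited to one line, so let your blot assign the groups, and remember that the drug could affect transport by other routes.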